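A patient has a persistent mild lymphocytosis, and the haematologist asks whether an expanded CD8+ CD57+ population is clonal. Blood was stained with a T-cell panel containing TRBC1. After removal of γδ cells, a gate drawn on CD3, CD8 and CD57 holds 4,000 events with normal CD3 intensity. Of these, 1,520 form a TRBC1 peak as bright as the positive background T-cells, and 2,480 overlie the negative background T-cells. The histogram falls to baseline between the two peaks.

The calculation follows from how a T-cell builds its receptor.

Each developing αβ T-cell comes to use one of two β-chain constant regions, TRBC1 or TRBC2, and its descendants keep that choice. A population descended from many founders therefore contains both, usually with somewhat more TRBC2. A population descended from one founder uses only one.

An antibody against TRBC1 should consequently divide a mixed population into a bright group and a negative group. If the cells carry normal amounts of surface receptor, the negative group is a reasonable stand-in for TRBC2 users.

This reasoning breaks down when a subset stains dimly. Such events may be an artefact in benign cells or a clone of either isoform, so they cannot be counted on either side. They remain indeterminate until assessed by dual TRBC1/TRBC2 staining or an independent clonality assay. Here, both peaks match the background cells and there is no population between them. Every event can be assigned, so the ordinary count applies.

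1. Confirm that the gate is independent of the measurement. It was drawn on CD3, CD8 and CD57, with γδ cells removed because they would inflate the negative count.
2. Confirm that there are enough events. The 4,000 collected comfortably exceed the minimum of 200.
3. Calculate the positive fraction, which is 1,520 / 4,000, or 38%.
4. Apply the locally verified limits. Restriction conventionally means that one isoform exceeds 85%, corresponding to a TRBC1-positive fraction above 85% or below 15%.
5. Convert to a ratio if required. The limits for TRBC2 relative to TRBC1 become 15/85 and 85/15, or about 0.18 and 5.7. The inferred ratio here is 2,480 / 1,520, or about 1.6.

Report the CD8+ CD57+ population as polytypic, with no evidence of restriction by TRBC1. No additional stain is needed to interpret this histogram.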